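Young human cerebral organoids given radiolabeled T4 release no detectable labeled T3 over a day, yet their sonicates make a few pmol of T3 per mg protein per hour. Sampling only the medium can therefore make you conclude wrongly that deiodinase-2 (D2) is absent. Your best bet is to assay sonicates.

This isn't a like-for-like comparison, because sonication also changes the solution and T4's access to the enzyme. Neural precursors possibly retain their T3, but deiodinase-3 (D3) could instead destroy it, or intact cells could simply make very little. Sonicates reveal enzyme capacity whichever is true.

Purify outer-ring-labeled ¹²⁵I-T4 on LH-20 that day. Match organoid ages, because activity can nearly triple in five days. Wash the organoids in cold PBS, sonicate on ice in 0.1 M PBS with 1 mM EDTA and 0.25 M sucrose, and measure protein. Use 0.5 µM T4, with 10 nM unlabeled T3 to compete for D3. This mixture works, though the added T3 is not shown to improve it.

When setting up, pilot the remaining conditions for linear product formation, under 20% T4 consumption, and roughly equal labeled T3 and iodide. First try 50–100 µg protein, 20 mM dithiothreitol and 100,000 cpm tracer in 200 µL for 1–3 hours at 37°C. Always include tissue-free blanks. Try stopping with two volumes of cold methanol, centrifuging, and diluting the supernatant with 20 mM ammonium acetate for chromatography with radiation detection. With these amounts, expect about 1% conversion or less. If the T3 peak barely exceeds the blank, try 1–2 nM T4, near D2's Km, and repeat the pilot.

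Calculate activity as 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours). The factor of two accounts for label lost as iodide. Compare rates only at the same T4 concentration.

If you need to claim T3 production in living cells, split one batch into intact and sonicate assays with matched T4 and unlabeled T3, then analyze the medium, washed intact tissue and sonicate. Labeled T3 in tissue but not medium supports retention, labeled T2 or reverse T3 points to D3, and conversion only in sonicates shows capacity alone.

The mismatch holds at day 20 in male iPSC-derived organoids from one protocol, so check medium sampling against a sonicate before relying on it at other ages or with other protocols. Medium sampling still suits mature astrocytes, which export T3. It also detects D3 in young organoids, which release labeled T2 when given labeled T3, although that readout depends on uptake too.

By default, measure D2 in sonicates of age-matched young organoids, and report the result as enzyme capacity.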